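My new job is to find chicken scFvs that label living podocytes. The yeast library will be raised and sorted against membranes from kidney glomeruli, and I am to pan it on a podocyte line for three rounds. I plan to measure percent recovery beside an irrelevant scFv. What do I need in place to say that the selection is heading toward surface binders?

A recovery count comes from any yeast that hang on through washing, whether they hold a podocyte or the matrix it laid down. My irrelevant scFv cannot separate those cases.

Lamprey pools raised and sorted on brain microvessel membranes can initially be recovered about three times better from dextran sulfate-treated matrix than from the bEnd.3 cells they meet next. I don't know that chicken scFvs against kidney do this, but my antigen comes from tissue too.

So I need podocyte matrix. I'll give 90% confluent cultures 5% dextran sulfate (about 500 kDa) for 4–6 days, strip the cells without enzymes, and verify that matrix stays behind. After blocking, the yeast get two hours on matrix at 4°C, and the unbound ones go straight onto live podocytes for two more. I'll wash three times and keep what sticks.

I won't be able to credit any improvement to subtraction, since cell panning might achieve much of it unaided. Logging the fraction recovered from each surface will still tell me which way the pool is moving. I'll start the matrix plates now and use one in every round, including the first.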